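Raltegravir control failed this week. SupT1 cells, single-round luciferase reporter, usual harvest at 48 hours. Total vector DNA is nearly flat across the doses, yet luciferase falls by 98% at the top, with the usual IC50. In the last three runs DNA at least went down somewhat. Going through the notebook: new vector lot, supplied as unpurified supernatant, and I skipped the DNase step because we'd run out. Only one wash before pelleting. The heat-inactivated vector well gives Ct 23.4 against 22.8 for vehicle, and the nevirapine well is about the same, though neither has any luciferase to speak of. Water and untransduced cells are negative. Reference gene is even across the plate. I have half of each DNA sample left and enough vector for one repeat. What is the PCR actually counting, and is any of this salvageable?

It's almost certainly counting transfection plasmid from the untreated supernatant. Heat inactivation and nevirapine should remove reverse transcripts, so the 0.6-cycle gap suggests about two thirds of your vehicle signal is background. Confirm with a backbone qPCR, such as AmpR.

Your luciferase IC50 stands. Raltegravir acts after reverse transcription, so expect only modest drops in total DNA anyway.

Digest some remaining DNA with DpnI, which cuts bacterially methylated plasmid, provided your amplicon contains GATC. The nevirapine signal should collapse. Otherwise use Alu-LTR PCR, which should fall with dose, including no-Alu controls. The background is too large to subtract.

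Save the repeat until you have nuclease. Treat the vector with Benzonase (50 U/mL, 2 mM MgCl2, 37°C, one hour), wash cells three times after transduction, and keep both controls.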